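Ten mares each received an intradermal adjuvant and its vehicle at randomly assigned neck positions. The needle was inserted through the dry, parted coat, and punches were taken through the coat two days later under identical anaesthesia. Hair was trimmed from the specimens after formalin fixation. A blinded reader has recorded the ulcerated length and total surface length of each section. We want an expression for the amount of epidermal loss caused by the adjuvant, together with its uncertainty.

Begin with the ways in which a section comes to lack epidermis. Let Y be ulcerated length divided by total surface length. In a simple additive model, a vehicle site in mare i gives

Y(vehicle, i) = H(i) + N + P + error,

where H is the mare's own baseline, N is the effect of needle and vehicle, and P is injury from skin preparation. Her adjuvant site has one more term, the effect T that we want:

Y(adjuvant, i) = H(i) + N + P + T + error.

First, decide whether addition is reasonable. When living horse skin is shaved and scrubbed with antiseptic, P can remain appreciable days later, even under a normal-looking surface. Epidermis that has already gone cannot be lost again, so such injury can conceal T, and subtraction will not recover it.

Here the coat stayed on, unscrubbed, until the tissue was fixed. Fixed tissue cannot develop an inflamed ulcer. We can therefore drop P and use the ordinary paired analysis.

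Second, subtract within each mare:

d(i) = Y(adjuvant, i) − Y(vehicle, i).

Both H and N cancel, leaving T plus random error. If a site has several sections, average them beforehand, because the mare is the independent unit.

Third, average the ten differences to obtain m, the estimate of T.

Fourth, calculate their standard deviation:

s = √[Σ(d(i) − m)² / 9].

Fifth, form the 95% confidence interval, using the t value for nine degrees of freedom:

m ± 2.262 × s / √10.

Plot the differences to check that they are roughly normal. If they are strongly skewed or mostly zero, show the individual values and use a paired permutation test.

Finally, read the result at face value. An interval above zero supports epidermal injury from the adjuvant, while a narrow interval around zero argues against a large effect at this dose and sampling time.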